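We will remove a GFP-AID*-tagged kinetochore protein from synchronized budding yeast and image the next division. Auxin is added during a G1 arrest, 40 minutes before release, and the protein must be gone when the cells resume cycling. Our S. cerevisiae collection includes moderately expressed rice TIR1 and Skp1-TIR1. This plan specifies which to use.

We will start with plain TIR1. Despite the assembly argument and its success in fission yeast, fused Skp1 can slow depletion in S. cerevisiae. Expect nuclear clearance in roughly two hours with the fusion, against twenty minutes without it. The price of speed is losing about a third of the baseline, which the fusion preserves. Because these estimates rest on limited reporter evidence, we will time both strains after auxin addition, compare their untreated fluorescence with a tagged receptor-free strain, and keep the least leaky one that clears within 40 minutes.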